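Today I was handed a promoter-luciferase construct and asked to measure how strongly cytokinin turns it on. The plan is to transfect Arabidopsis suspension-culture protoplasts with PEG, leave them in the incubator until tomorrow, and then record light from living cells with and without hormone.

The words "until tomorrow" stand out. By then, luciferase made without hormone will have piled up, probably burying most of the induction even though the native genes can still respond. Dividing by baseline would not recover it. I will transfect in the morning instead, add 200 µM luciferin about six hours after washing, record an hour of baseline, then give 1 µM trans-zeatin or mock and keep reading. Since that timing comes from one culture, I will also try four hours, eight hours and overnight, choosing by separation relative to noise.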